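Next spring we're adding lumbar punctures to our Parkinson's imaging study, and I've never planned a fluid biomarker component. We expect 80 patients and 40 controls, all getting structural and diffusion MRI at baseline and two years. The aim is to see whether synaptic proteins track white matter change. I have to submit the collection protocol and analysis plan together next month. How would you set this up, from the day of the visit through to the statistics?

At both visits, I'd scan first, then collect morning CSF, standardising medication timing and screening for anticoagulants beforehand. Use a 22G atraumatic needle, discard 1 to 2 mL, and collect 12 mL into polypropylene. Count cells, spin at 2,000 g for ten minutes, and freeze 0.5 mL aliquots at −80°C within two hours. Bank plasma too.

Measure NPTX2 as primary, with SNAP-25, neurogranin and NfL secondary. Assay blinded, with paired visits together, groups balanced across plates and pooled controls.

Keep the MRI protocol fixed and prespecify one outcome, such as white matter MD. Fit a mixed model in patients testing baseline protein by time, adjusting for age, sex, disease duration and motion. Larger ventricles may dilute proteins and inflate MD through CSF contamination, mimicking your hypothesis. Report each protein with and without head-size-adjusted ventricular volume and its time interaction, since adjustment can also remove real degeneration. Make group comparisons and protein change secondary. With 20% dropout, you can detect correlations around 0.35.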